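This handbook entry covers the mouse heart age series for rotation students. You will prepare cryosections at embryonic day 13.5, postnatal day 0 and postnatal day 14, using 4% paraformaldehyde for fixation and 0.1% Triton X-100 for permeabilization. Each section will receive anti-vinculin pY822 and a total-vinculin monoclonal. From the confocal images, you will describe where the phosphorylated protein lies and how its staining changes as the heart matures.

1. Include homozygous Y822F hearts at every age. They cannot be phosphorylated at this site, so their staining defines what is nonspecific.

2. Prepare single-stain and no-primary slides, because bleed-through and tissue background can resemble signal.

3. Add N-cadherin and photograph complete cells. The monoclonal will show adhesions, but pY822 lies chiefly in cytoplasmic puncta, which close-ups of junctions would miss.

4. Keep microscope settings fixed so that ages are comparable. Expect strong phospho-staining in the embryo, plenty at birth and little by day 14.

5. Review thin projections both split and merged, so that one pattern does not obscure the other.

6. Derive thresholds from the age-matched negatives. Overlap with total vinculin is the wrong test of authenticity, since demanding it rejects much of the real staining.

7. Measure pY822 in cytoplasm and at junctions without a vinculin mask. Use intensity per area, because pixel ratios between the antibodies do not give the phosphorylated fraction.

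8. Plot whole-cell, cytoplasmic and junctional values against age, with one point per heart for each measure.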